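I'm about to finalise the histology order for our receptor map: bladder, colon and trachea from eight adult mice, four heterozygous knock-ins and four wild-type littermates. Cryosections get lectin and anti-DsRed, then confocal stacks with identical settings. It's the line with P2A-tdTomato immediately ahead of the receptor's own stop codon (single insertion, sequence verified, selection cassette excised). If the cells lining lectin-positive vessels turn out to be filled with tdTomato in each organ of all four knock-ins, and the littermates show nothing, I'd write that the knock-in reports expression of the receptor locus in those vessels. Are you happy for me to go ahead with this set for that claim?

A P2A reporter works by being translated from the same message as the endogenous protein and then remaining as a separate, soluble product in the cell that made it. Your construct meets those conditions. It sits ahead of the native stop codon, the sequence is verified, and the single insertion and excised cassette remove the obvious sources of ectopic expression. Filled cells are therefore the expected appearance. Since no recombinase switches the label on permanently, signal in an adult reflects current or recent expression rather than developmental history.

The reporter would be a poor guide to where the receptor sits in the cell, how much survives or whether it signals, because the two proteins have separate fates. The residual P2A peptide could also affect the receptor's tail. Your sentence claims only that the knock-in reports expression of the locus, so it depends on none of those things. Heterozygosity may reduce brightness, but that would complicate a negative result rather than the positive one you describe.

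Autofluorescence, nonspecific antibody binding and bleed-through from the lectin could all outline vessels. Each would also appear in wild-type littermates stained and imaged identically, so blank littermates rule them out. Lectins can bind some epithelia and other cells in these organs, but you are identifying cells lining a vessel in confocal stacks, where the anatomy separates them from glands and surface epithelium. Closely apposed pericytes would matter more for a claim of exclusively endothelial expression, which you are not making. Uptake of tdTomato released elsewhere would be expected to give vesicular puncta, and is a poor explanation for filled cells across three organs.

Agreement in all four knock-ins, against four negative littermates, is adequate for this qualitative statement about the vessels you sampled. Yes, go ahead with the order as it stands.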